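How many viruses does it take to make one clear spot in a bacterial lawn? One is enough, but a clump of a hundred also makes just one. The sanitizer polymeric biguanide can clump bacterial viruses without destroying them, so counting spots exaggerates its killing power. Whenever growth starts from a point, several founders can pass for one.

**Exercise**

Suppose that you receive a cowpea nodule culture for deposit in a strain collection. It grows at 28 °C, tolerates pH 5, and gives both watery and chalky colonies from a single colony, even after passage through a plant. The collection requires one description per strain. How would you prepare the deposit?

**Solution**

A colony, like a clear spot, doesn't reveal how many founders it had. Soybean nodule bacteria can stay together through streaking, probably in clumps, and can share a nodule, so suspect the same in cowpea. Here the hidden founders may differ in kind, and you could deposit two organisms under one name. You therefore need to separate them alive.

Persistence of two forms is no evidence of dimorphism. Suspend a colony in buffer with sodium deoxycholate and vortex at maximum speed for five minutes. No concentration is established, so try a dilute series beside a detergent-free control, and choose one that both types survive. Dilution-plate, incubate for at least a week, and regrow several colonies of each type. Deposit them separately if they breed true and give distinct, reproducible DNA fingerprints.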